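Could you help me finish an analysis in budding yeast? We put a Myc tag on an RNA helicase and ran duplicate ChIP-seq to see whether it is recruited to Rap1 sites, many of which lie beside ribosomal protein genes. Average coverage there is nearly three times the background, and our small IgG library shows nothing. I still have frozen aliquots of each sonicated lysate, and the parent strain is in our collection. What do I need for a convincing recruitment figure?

Start with those aliquots. Accessible sites can release enough extra DNA to give a peak of this size before immunoprecipitation, and a small IgG library can easily miss it.

1. Prepare input libraries from the lysates, matching the ChIP protocol and sequencing depth. Treat all reads alike, removing duplicates within each replicate before pooling and counting each read once at its midpoint.

2. Give each Rap1 site an unbound partner at the same distance from a comparable landmark, such as a transcription start site. These partners may have different chromatin, so they cannot replace input.

3. Sum reads across sites in each bin. Call the Rap1 counts Ct for ChIP and It for input, and the partner counts Cc and Ic. Draw all four curves, widening the bins if input is thin.

4. Plot Ct/It and Cc/Ic, then calculate R = (Ct/It)/(Cc/Ic). Library sizes cancel.

5. Use Fisher's exact test on [[Ct, It], [Cc, Ic]] in every bin. For a local peak, compare the center with two flanks of equal total width in the same way.

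6. Shuffle the Rap1 and partner labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. Use a stricter cutoff if it clearly exceeds 1%.

7. Check that a known target of the helicase, if there is one, survives normalization. If R at Rap1 sites is about one, report no detectable enrichment beyond input.

8. If R is higher, see whether a trough in input explains it. Then repeat the ChIP in the untagged parent with the same Myc antibody.

That last experiment matters especially here. Highly transcribed yeast genes and their promoters can exceed input with no target present. This varies between experiments, so you must check your own. Claim recruitment only if the enrichment disappears without the tag or an independent assay confirms it.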